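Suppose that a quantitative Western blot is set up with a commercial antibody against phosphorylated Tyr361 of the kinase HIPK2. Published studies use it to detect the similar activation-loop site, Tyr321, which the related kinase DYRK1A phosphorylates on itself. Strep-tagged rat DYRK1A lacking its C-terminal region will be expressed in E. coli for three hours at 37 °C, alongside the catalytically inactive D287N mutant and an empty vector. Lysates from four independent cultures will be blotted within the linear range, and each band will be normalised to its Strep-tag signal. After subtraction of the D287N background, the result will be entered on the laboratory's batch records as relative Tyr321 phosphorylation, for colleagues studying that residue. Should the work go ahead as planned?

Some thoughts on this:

Your batch records would attribute the band to one residue, so the question is whether anything besides phosphorylated Tyr321 could produce it. A bacterial protein of similar size could, but it would show in the empty-vector lane. Binding to unphosphorylated DYRK1A could too, but D287N reveals that, and your subtraction removes it. Differences in expression or saturated bands could distort the numbers, although Strep normalisation, the linear range and four independent cultures deal with those adequately.

Other phosphotyrosines on DYRK1A itself are harder to exclude. The kinase can autophosphorylate tyrosines outside its activation loop, including Tyr111 in the N-terminal region, which a C-terminal truncation leaves in place. A phosphosite antibody gets much of its binding from the phosphotyrosine itself, and you are already relying on this one to recognise a site on a different protein. With abundant recombinant kinase on the membrane, even weak binding to other sites could contribute substantially. Its earlier use for detecting Tyr321 does not establish that it detects only Tyr321 in your construct.

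Now follow such a signal through your controls. It would run at the same size, carry the same tag and be absent from the empty vector. It would also disappear in D287N, because an inactive kinase loses all its autophosphorylation at once. It would therefore survive subtraction and repeat across all four cultures, looking exactly like the result you want.

I would hold off recording this as Tyr321 phosphorylation until you have run a Y321F mutant alongside, with a general phosphotyrosine blot of the same samples. That second blot matters because Y321F can reduce kinase activity, so a lost band alone would be ambiguous. If the HIPK2 antibody signal vanishes while other phosphotyrosine remains, your label is well supported. Otherwise, enter the values as relative tyrosine autophosphorylation. I cannot say how large any cross-reaction will be, but it is a real risk, and I am sure the present controls could not expose it.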